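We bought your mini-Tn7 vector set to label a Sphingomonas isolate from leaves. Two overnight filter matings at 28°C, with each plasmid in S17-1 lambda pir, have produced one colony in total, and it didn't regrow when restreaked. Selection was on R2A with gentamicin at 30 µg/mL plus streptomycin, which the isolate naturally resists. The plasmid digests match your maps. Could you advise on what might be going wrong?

My best guess is that the gentamicin is too strong. It is more potent on low-salt media such as R2A, and a single-copy cassette may not protect at 30 µg/mL. Your lone colony was probably background.

- Check selection first. Plate the untagged isolate at mating density on R2A with your usual streptomycin and 0, 2.5, 5, 10 and 20 µg/mL gentamicin. Use the lowest concentration that stays clear.
- Transfer may also be poor, since each recipient needs both plasmids. Mix washed, exponential-phase transposon donor, transposase donor and recipient at 1:1:1. Young recipient cultures usually have less interfering polysaccharide. Mate overnight, recover in plain broth for three hours, then plate everything and allow seven days.
- Try that mating with and without one part of a fourth strain, a DAP-requiring or streptomycin-sensitive E. coli carrying an RP4 conjugal helper such as pEVS104. This can improve recovery in the related Novosphingobium even when the donors already carry RP4, so it may help your isolate.
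- Less likely, the transposase or attachment site works poorly in this isolate.

To separate these, run a parallel mating with a mobilisable, gentamicin-resistant pBBR1 plasmid, and plate both at the old and new concentrations. Tn7 colonies only at the lower dose implicate selection. If only pBBR1 works, suspect co-delivery or transposition, with mariner tagging as your fallback. If neither works, try electroporation.

S17-1 carries streptomycin resistance, so donors may break through as you lower the gentamicin. A DAP-requiring donor such as WM3064, with DAP in the mating agar but not the selection plates, avoids this. Restreak candidates and confirm them by PCR across the glmS junction.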